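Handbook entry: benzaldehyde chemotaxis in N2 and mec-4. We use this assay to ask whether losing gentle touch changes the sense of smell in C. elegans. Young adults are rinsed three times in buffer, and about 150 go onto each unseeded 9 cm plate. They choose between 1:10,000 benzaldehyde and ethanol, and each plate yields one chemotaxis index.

1. Plate both strains without odorant or azide, and blot them.
2. Wait 15 minutes and confirm dispersal. Washed mec-4 worms clump for roughly that long and would miss the freshest gradient.
3. Spot 1 µL each of benzaldehyde and ethanol on opposite sides.
4. Five minutes later, add 1 µL of 1 M sodium azide to each. Azide at plating could trap wanderers.
5. After more than 2 hours, calculate (odor − control) / (odor + control) from trapped worms only. Omitting stragglers cannot replace step 2, because it leaves odor exposure unequal.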